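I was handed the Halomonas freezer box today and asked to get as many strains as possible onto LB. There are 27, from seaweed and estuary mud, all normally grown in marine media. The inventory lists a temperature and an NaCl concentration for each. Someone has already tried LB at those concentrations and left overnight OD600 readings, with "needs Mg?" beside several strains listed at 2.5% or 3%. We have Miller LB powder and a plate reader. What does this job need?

Magnesium is tempting, but those readings only tell me that some strains did not grow overnight at a salt level borrowed from a different medium. Halomonas often want more NaCl in LB. Losing the other sea salts lowers total salinity, which might be part of it, though the mechanism is unsettled. I should change NaCl first, since going to 8% can be expected to recover most low-salt failures.

1. I will make 8% LB my default, even for the strains listed at 2.5%. Miller powder supplies 10 g tryptone, 5 g yeast extract and 10 g NaCl per litre, so I need another 70 g NaCl.
2. Some strains prefer less, so I will also make 2% LB by adding just 10 g per litre.
3. Each strain goes at 28 °C or 37 °C, whichever lies nearer its inventory temperature.
4. I will preculture in the LB being tested, with a tube of the original medium to show that the stock is alive. Slow starters are common, so they get 14 days from the freezer.
5. I will start replicate curves at OD600 0.05, blank every medium and salt level separately, and read to stationary phase, probably two to six days. The rate is the slope of ln(OD600) against time over at least two hours of exponential growth.
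6. I will weigh both rate and peak OD600, because similar rates can hide different final densities. Every strain gets tested, as 16S neighbours are poor guides.

Any recovered strain must grow again on subculture before I record its medium and NaCl level together. Those failing at 2%, 8% and the listed level keep their old medium. Magnesium or intermediate salt might work too, but I would have to test that, and "needs Mg" only goes in the inventory if adding it restores growth. I should also warn everyone that LB cultures may be slower or thinner than they are used to.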